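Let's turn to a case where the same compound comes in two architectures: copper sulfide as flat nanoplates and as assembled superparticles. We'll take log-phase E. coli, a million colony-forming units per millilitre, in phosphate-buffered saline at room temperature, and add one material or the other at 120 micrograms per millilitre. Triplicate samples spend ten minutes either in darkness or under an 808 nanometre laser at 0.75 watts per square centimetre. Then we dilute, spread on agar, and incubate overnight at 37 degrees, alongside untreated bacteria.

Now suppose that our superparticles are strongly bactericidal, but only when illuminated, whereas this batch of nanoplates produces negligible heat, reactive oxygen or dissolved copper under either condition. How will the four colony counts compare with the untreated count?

Let's imagine that we ended up crediting the superparticles wrongly, even though our untreated and dark plates looked healthy. Working backwards, the step those controls never experience is illumination, so we ask whether the laser could kill by itself.

We deliver 0.75 watts per square centimetre for 600 seconds, or 450 joules per square centimetre. Water absorbs roughly 2% of 808 nanometre light per centimetre, giving a rise of roughly 2 degrees before any heat escapes. To kill E. coli in ten minutes, we would need to get from room temperature to above about 50 degrees, so we fall short by around tenfold. Direct phototoxicity is also unlikely, because these cells absorb very little at this wavelength. Our illuminated nanoplates give us a check as well, since a lethal beam would lower that count too.

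Could we instead lose colonies because particles clump the cells or keep acting on the agar? Clumping would have to gather about ten cells into each colony to mimic even one log of killing, and it should show up in the dark samples. Dilution greatly reduces carryover, and our nanoplates release negligible copper anyway. Neither route is likely to change the pattern.

So we expect three counts to match the untreated count within plating error, at about a million colony-forming units per millilitre: nanoplates in darkness, nanoplates under the laser, and superparticles in darkness. Only the illuminated superparticles will give far fewer colonies, possibly none at the dilutions we use for the others.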